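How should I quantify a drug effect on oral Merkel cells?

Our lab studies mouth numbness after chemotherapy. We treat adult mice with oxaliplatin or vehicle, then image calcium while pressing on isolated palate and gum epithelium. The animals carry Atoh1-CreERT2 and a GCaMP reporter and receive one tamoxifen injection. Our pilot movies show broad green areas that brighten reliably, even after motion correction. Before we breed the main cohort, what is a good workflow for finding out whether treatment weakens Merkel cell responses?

Measure how much of your label is actually in Merkel cells. Stain whole mounts for GFP and keratin 8 (K8), separately for each tissue and treatment, and calculate two fractions:

Specificity = double-positive cells / GFP-positive cells.

Coverage = double-positive cells / K8-positive cells.

Substitute areas if you cannot separate cells. Specificity is what lets you assign a response to a cell type. With Atoh1-CreERT2 in the adult mouth, as little as a tenth of the labeled area may be K8-positive. Other epithelial cells have real calcium responses to pressure, which survive motion correction, so you could be measuring the drug's effect on them. The evidence for this mislabeling is narrow, and your line is usable if it passes the stain.

For the main cohort, I would proceed as follows.

1. Breed VGLUT3-Cre with GCaMP6f and check it with the same stain. It also labels some sensory neurons. Extra tamoxifen is unlikely to clean up your present line.
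2. Digest in dispase at room temperature, for 1–1.5 hours for palate or 2–3 hours for gum, and peel the epithelium. Use the flat palate behind the rugae.
3. Lay it basal side down on a coverslip, add about a millimeter of 1.5–2% low-melting agarose, and image on an inverted microscope.
4. Press with a flat probe for about one second every 45–90 seconds, going progressively deeper. Expect thresholds around 100–500 µm.
5. Register the frames, drop blurred ones, and subtract background. Compute (F − F0)/F0, with F0 as baseline, for individual 9–12 µm cell bodies. Reject irregular patches, cells that never recover, and gum cells outside clusters.
6. Finish with 75 mM KCl. Nearly all Merkel cells should respond, although perhaps only a fifth respond to pressure even without treatment.

Compare amplitudes and responding fractions per mouse. Attribute the pilot signals to labeled epithelial cells unless you can confirm K8 in the particular responders.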